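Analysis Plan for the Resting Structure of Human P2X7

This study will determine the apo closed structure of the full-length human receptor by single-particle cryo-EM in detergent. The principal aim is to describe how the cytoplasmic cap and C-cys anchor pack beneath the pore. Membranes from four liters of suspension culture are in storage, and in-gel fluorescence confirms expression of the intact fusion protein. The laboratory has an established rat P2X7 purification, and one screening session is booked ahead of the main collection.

Extraction will use 40 mM dodecyl maltoside with 17 mM cholesteryl hemisuccinate (CHS), replacing the 8 mM CHS used for rat. With inadequate sterol, the human ortholog reconstructs well outside and within the membrane but poorly, if at all, on the cytoplasmic side. Because 17 mM has not been optimized, we will classify the screening particles in 3D and report the fraction with cytoplasmic density. Should many lack it despite undegraded protein, we will reassess CHS before attributing the loss to flexibility.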